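Cell assays of trimmed protein tails are meant to show which residues grip the partner protein 14-3-3. But dropping the last residue can also hinder the phosphorylation that binding requires, so a moderate loss of affinity looks total.

I found something similar in my reading on HIV integrase. Mutations chosen to stop it binding RNA also stop it binding the host protein INI1, so faulty maturation can't be pinned on RNA alone. Each alteration breaks two things, and one takes all the blame.

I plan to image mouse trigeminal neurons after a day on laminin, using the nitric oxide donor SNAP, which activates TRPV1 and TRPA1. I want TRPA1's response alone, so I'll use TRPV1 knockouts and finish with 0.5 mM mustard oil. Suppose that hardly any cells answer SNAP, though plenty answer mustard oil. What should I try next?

My knockout is another supposedly selective change that could disable a second function. I'd be crediting TRPV1 with responses that TRPA1 normally carries. Since these are separate proteins, though, I can block one briefly, with no need for a finer mutation.

In dorsal root ganglion cultures, TRPV1 deletion can almost abolish TRPA1's slow SNAP responses, while acute blockade leaves most. Strong mustard oil misses the deficit. The evidence is slim and labs' results vary by agonist, so for trigeminal cells this is only a suspicion.

I'll give wildtype cells 1 µM BCTC to block TRPV1, starting three minutes before SNAP, and compare counts and amplitudes with the knockouts. If slow responses survive, I'll check that the TRPA1 blocker AP-18, at 100 µM, removes them. Then I'll try sensitizing the knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS.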